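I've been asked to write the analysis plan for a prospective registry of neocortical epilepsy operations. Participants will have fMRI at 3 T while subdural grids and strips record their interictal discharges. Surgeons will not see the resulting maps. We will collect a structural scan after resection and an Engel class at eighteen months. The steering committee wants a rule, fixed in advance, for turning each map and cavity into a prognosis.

The contacts will be lying directly on the suspect cortex during scanning. They attenuate signal within about 1.75 cm, so the important activation may break up or fall to second place. Calling every spared maximum a predicted failure would then write off people likely to include many who recover.

I'll begin with one map per discharge type, keeping positive responses at z > 3.1 and cluster P < 0.01. With z1 and z2 as the peaks of the two strongest clusters, medium confidence means 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence means 0.025·z1 + 0.080·(z1 − z2) > 0.302. Maps must reach at least medium, so recruitment should allow for losing about half.

Next I'll coregister the cavity. A map is fully concordant when its maximum's peak voxel is inside. It is partially concordant when that peak is outside but within 2 cm and its cluster overlaps the cavity. It is partially discordant when the maximum cluster is wholly spared but another significant cluster is resected. It is fully discordant when no significant cluster is resected.

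The primary analysis will be Fisher's exact test of the two full categories against Engel I–II versus III–IV. The partial categories, perhaps two-fifths of retained maps, will be tabulated separately.

For individuals, full discordance will suggest a poor outcome, while full concordance may mean only even odds of success. Both partial categories will be reported as indeterminate, however far away the dominant peak lies.

I'll repeat the classification at other thresholds and measure how close resected secondary clusters are to contacts. I'll also review all of each participant's confident maps, since a second, unresected focus could explain a concordant failure.

The basis for this rule is small and retrospective, and other groups' experience is mixed. A prespecified sensitivity analysis pooling partial with full categories will check whether the distinction matters here.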